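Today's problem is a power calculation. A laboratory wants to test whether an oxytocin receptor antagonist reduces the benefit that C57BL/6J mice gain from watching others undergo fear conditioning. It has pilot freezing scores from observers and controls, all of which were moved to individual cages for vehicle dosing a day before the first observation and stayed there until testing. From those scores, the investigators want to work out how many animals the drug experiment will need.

Pilot scores like these arise when a mouse brings its recent social experience to its own conditioning, and that experience includes its housing. C57BL/6J observers isolated from a day before observation acquire fear less strongly. Plugging this pilot into a formula may therefore understate the boost available for the drug to reduce. Since sample size scales with the inverse square of the effect, even a modest loss is costly.

So repeat the pilot with cagemates together. Keep compatible groups of about four for two to four weeks, away from demonstrators, and move them intact to clean cages 24 hours before starting. Separate mice only briefly for dosing and other procedures.

Prime each observer with five minutes in the chamber and one unsignaled 0.5 mA shock lasting two seconds. Have it watch two demonstrators receive ten 30-second tones ending in shock, one every 120 seconds, while waiting mice remain outside the room. Send it home to its companions overnight, and repeat the observation the next day. After about 15 minutes alone in a clean cage, give it five tones and five pairings, at an intensity that avoids a ceiling. House and prime controls identically, giving their demonstrators tones only or unpaired stimuli.

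Express immobility as a percentage of each 30-second tone, or of the 28 preshock seconds. Trials 1–6 reflect socially acquired fear. Average trials 7–10 for direct acquisition, and subtract the tone-only control mean to obtain the boost.

Now choose the smallest reduction worth detecting, d. With standard deviation s, a two-group comparison needs roughly 16s²/d² mice per group for 80% power at a two-sided 5% level. Double that per group for a drug-by-observation interaction, and allow for cage clustering.

Do not simply apply a correction factor to the old pilot, because the housing evidence is too thin to supply one. Measuring that cost requires crossing housing with observation.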